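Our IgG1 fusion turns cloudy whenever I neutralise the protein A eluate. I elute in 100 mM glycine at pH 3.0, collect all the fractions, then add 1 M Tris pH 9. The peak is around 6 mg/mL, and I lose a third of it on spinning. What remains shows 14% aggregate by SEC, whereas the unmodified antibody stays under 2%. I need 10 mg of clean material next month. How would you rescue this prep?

I'd polish the soluble material by preparative SEC and make a fresh batch with gentler elution. The pellet isn't worth refolding. Load no more than about 2% of the column volume on Superdex 200 or equivalent, in 20 mM histidine, 150 mM arginine hydrochloride, pH 6.0, and pool the monomer conservatively. Keep it near 1 to 2 mg/mL and recheck it after a few days and one freeze and thaw.

The likely causes, in order, are these:

1. The fusion partly unfolds while waiting in acid, then aggregates on neutralisation. Try eluting with 50 mM acetate and 200 mM arginine at pH 3.6, going lower only if recovery is poor. Collect into tubes already containing neutraliser and mix each immediately.
2. Neutralisation takes concentrated protein near its isoelectric point, with local overshoot from the pH 9 Tris. Use Tris pH 8, establish the volume on blank buffer, and aim for about pH 6, provided that is at least a unit from the calculated pI. Add enough diluent to the tubes to keep the peak below 2 mg/mL.
3. The fusion is already aggregating in culture, through hydrophobic patches or mispaired cysteines. A nonreducing gel will reveal disulfide-linked species. Earlier harvest and expression at about 32 °C often help.

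To tell these apart in a day, hold small aliquots of purified monomer at pH 3.0 or 3.6 for two or thirty minutes, then bring each to pH 6 or 7.5. Spin and compare monomer recovery with an untreated sample. Dependence on acid exposure points to the first cause, and dependence on final pH to the second. If all stay clean, suspect peak concentration or the culture.

Your current process leaves about 57% as monomer before polishing losses, so plan on capturing 25 to 30 mg and start that expression now. If mild elution still fails, try a near-neutral, high-salt elution buffer or cation exchange capture. If clean monomer keeps aggregating across buffers, redesign the linker or fusion partner.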